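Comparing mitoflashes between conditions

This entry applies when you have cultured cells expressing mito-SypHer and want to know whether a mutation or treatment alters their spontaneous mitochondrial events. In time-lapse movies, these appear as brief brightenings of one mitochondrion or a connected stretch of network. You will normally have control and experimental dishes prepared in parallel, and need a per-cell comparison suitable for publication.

Measure both how often mitochondria depolarize and how often a depolarization yields a flash. Flash rate is their product, so it can collapse while electrical activity remains normal.

1. **Add TMRM to every dish.** Begin with 20 nM for fibroblasts or 4 nM for HeLa. Capture SypHer (488 nm) and TMRM (561 nm) concurrently at 1 Hz or faster, at 37°C. Separate recordings cannot pair individual events.

2. **Confirm that both conditions can reveal events.** You need polarized mitochondria, sufficient TMRM signal and adequate SypHer range. Use matrix targeting, because cristae and intermembrane space probes have not shown flashes.

3. **Select events using only TMRM.** This is the essential step, since selecting by pH omits every depolarization without a flash. Accept sharp, reversible losses exceeding a threshold derived from baseline noise, as no standard cutoff exists. Count synchronous regions once, then check focus in SypHer.

4. **Score SypHer at each site.** An above-noise rise beginning within about one frame makes the event coupled. Expect a peak near two seconds and a duration near eight. Ignore mismatched recovery, because potential can lag.

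5. **Calculate per cell.** Frequency is depolarizations divided by minutes, and coupling is coupled events divided by depolarizations. Without events, frequency is zero and coupling is undefined. Gather about 60–200 depolarizations per condition from three or more experiments to capture variation.

6. **Report both measures.** Frequency reflects initiation, while coupling reflects the pH response. They can move in opposite directions.

7. **Test your interpretation.** Re-express any missing protein and repeat both measurements, allowing for incomplete rescue. Assess health, since apoptotic stress reduces coupling ahead of cytochrome c release. Low coupling alone identifies no cause, including defective fusion.

8. **Validate locally.** Laboratories have had mixed results, so check that your untreated wild type reaches roughly 90% coupling or better.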